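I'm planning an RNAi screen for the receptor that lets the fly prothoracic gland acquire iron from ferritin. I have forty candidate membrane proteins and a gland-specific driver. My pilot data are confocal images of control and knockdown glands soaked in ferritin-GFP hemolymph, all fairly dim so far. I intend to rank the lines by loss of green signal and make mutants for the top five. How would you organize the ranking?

Ferritin-GFP images report very little label for the iron involved, probably about one tag per thousand atoms. The tag may also obstruct binding. Your controls could therefore be dark despite using ferritin, and you would be ranking noise. Rank by loss of rescue instead.

First build a working assay in AGBE-knockdown glands, which lack usable iron but move vesicles normally. Keep brain-ring gland complexes in Schneider's medium with untagged hemolymph for 24–48 hours. Iron delivery should reduce both their red fluorescence under ultraviolet light and their Alas mRNA, compared with medium alone.

Before screening, require that iron-fed donors rescue, chelator-fed donors do not, rescue survives verified transferrin-1 knockdown in donors, and ferric ammonium citrate cannot substitute.

Then combine each candidate RNAi with AGBE knockdown. Using transferrin-depleted hemolymph, divide Alas in treated glands by Alas in untreated glands of the same genotype. Prioritize ratios that stay near one, and retest with purified loaded ferritin.

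Hits remain provisional. General trafficking defects also prevent rescue, so favor lines that still respond to transferrin from co-cultured fat body.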